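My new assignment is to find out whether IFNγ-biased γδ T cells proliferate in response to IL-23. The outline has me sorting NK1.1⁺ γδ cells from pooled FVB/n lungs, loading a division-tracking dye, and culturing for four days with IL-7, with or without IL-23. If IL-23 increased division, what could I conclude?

I could say that something divided, but its name would hang on one antigen characterised in other mice. Populations overlooked in the original validation can carry such an antigen and lend their behaviour to the target. In irradiated brain, for instance, dividing microglia stain for NG2 and get counted as myelin-forming precursors.

Here the dividing cells would probably be IL-17-biased Vγ6⁺ cells, and I'd be awarding their IL-23 response to the opposite subset.

Although NK1.1 prefers CD27⁺, IFNγ-biased cells in C57BL/6J, that preference is inverted in FVB/n. To answer the question, I need CD27⁺ cells, gated against a fluorescence-minus-one control and taken without regard to NK1.1. I'll culture CD27⁻ cells separately, and make sure that my starting CD27⁺ fraction contains few CD3-bright, PD-1-high cells.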